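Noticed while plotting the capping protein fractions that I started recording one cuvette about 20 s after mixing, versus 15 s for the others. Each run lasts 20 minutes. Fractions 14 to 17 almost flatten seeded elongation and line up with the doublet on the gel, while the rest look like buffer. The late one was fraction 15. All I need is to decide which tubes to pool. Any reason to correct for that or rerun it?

No, there's no need to correct or rerun it. Pool 14 to 17. Five seconds is about 0.4% of a 20 minute run, and starting late only shifts the trace slightly along the time axis, so it can't turn a buffer-like curve into a flat one. Fraction 15 also sits between active neighbours and has the doublet on the gel.

Note the 20 s start in your notebook and carry on. Save a few microlitres of each fraction before combining them, then measure the pool's concentration and snap-freeze small aliquots if this is your last column.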